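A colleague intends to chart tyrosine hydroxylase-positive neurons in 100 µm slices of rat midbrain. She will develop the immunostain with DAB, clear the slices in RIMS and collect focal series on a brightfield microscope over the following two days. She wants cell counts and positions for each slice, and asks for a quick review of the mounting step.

The iohexol in RIMS weakens the emission of xanthene dyes such as fluorescein and rhodamine. When a count depends on detecting those dyes, it is worth testing a medium with less iohexol on spare slices.

Her counts, however, come from DAB viewed in brightfield. The brown deposit shows up because it blocks transmitted light, and no fluorescence enters the measurement. Reducing the iohexol would recover no signal for her. She should equilibrate the slices in RIMS, set up Köhler illumination and count the neurons as planned.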